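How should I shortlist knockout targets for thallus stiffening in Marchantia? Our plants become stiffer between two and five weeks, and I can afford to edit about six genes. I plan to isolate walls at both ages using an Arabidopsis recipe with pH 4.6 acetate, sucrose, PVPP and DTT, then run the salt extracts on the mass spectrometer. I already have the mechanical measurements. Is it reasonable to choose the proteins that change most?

Most people would run that recipe and sort by fold change, but the ranking could partly reflect damage during extraction. Older Marchantia can brown severely in acid despite DTT. Oxidized phenolics stick to proteins, so an apparent decline with age might send you after the wrong gene. A normal total phenolics assay will not warn you, and gel filtration will not rescue a blackened sample.

Change the grinding buffer for both ages. Immediately before blending, supplement your acetate and sucrose with 10 mM TCEP, 20 mM DTT, about 1% PVPP and protease inhibitors. TCEP is the key addition because it keeps reducing under acidic conditions. Its hydrochloride lowers the pH, so titrate back to 4.6 before the plants go in.

Try the five-week plants first, allowing 35–40 g, and expect only about a quarter as much protein per gram as from young ones. TCEP visibly lessens browning, but it has not been shown to equalize recovery. Look for tan extracts and repeatable gel bands, then rank consistently changing wall proteins and confirm your favorites independently before editing.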